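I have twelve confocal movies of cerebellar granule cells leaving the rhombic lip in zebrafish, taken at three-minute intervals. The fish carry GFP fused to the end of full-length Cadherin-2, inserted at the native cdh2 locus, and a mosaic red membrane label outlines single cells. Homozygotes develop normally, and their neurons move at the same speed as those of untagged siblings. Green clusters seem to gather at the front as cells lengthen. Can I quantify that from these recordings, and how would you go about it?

Yes, use the movies you have. Tagged cadherins can arrest migration when they are overexpressed alongside the native protein, probably in part because surplus tails compete for catenins. That situation calls for a reporter stripped of both EC2–EC4 and the tail. Your GFP sits in the native gene, so it adds no extra copies, and the intact fusion is the preferred tool for measuring localization.

1. Outline each cell in the red channel, and use that outline to distinguish surface clusters from Golgi and vesicles.
2. Subtract background and split the cell into thirds along its direction of travel.
3. Divide the green signal in each third by the cell's total.
4. Classify frames as resting or elongating from the red channel alone, and average each phase within each cell.
5. Compare the front's share between phases, treating embryos as the independent replicates.

Neighboring cells also carry GFP, so signal at a contact can belong to either partner. With that in mind, a consistent rise supports forward enrichment during elongation.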